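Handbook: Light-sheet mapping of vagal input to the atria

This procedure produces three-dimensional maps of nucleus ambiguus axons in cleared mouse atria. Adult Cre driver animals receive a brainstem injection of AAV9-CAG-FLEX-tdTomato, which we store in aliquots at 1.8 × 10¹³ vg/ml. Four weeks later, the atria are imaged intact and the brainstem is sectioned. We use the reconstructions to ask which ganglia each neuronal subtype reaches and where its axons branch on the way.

1. Dilute the aliquot tenfold by adding 2 µl to 18 µl of cold sterile PBS. This step matters most. Thick specimens make concentrated virus tempting, but AAV in the ventrolateral medulla can reportedly cause sudden toxicity two to three weeks later, ahead of our collection date. The cause is unknown.

2. Make three 50 nl injections on the right, about 300 µm apart rostrocaudally, because cardiac neurons are scattered along the nucleus. Leave the pipette in place for five minutes each time to limit backflow. One side is enough to label cardiac ganglia.

3. Log the dose so that lots can be compared. Use vg = titer (vg/ml) × volume (nl) × 10⁻⁶. At 1.8 × 10¹² vg/ml, each site receives 9 × 10⁷ vg and each mouse 2.7 × 10⁸.

4. Run a four-week pilot for every new vector or lot, since normal recovery from surgery does not predict later tolerance. Write down humane endpoints first. Check weight, breathing and activity every day, especially after the first week, and cut the dose if mice deteriorate late. Our titer is a starting point, as no safe threshold has been defined.

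5. Perfuse at four weeks and immunostain for tdTomato and PGP9.5. The first stain amplifies thin axons, and the second identifies the ganglia.

6. Section some pilot atria and clear the others. Evidence for low-dose labeling is limited to stained sections, so whole-mount sensitivity needs checking. Treat the sections with 0.1% Sudan Black to suppress autofluorescence. If only sections show fibers, improve antibody penetration and imaging before considering more virus.

7. Verify the source of the axons. Reporter should appear in ChAT-positive ambiguus neurons and be absent from Cre-negative controls and the dorsal motor nucleus of the vagus, which also supplies the heart. If a subtype shows no projection, use Chat-Cre mice to confirm that the procedure works.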